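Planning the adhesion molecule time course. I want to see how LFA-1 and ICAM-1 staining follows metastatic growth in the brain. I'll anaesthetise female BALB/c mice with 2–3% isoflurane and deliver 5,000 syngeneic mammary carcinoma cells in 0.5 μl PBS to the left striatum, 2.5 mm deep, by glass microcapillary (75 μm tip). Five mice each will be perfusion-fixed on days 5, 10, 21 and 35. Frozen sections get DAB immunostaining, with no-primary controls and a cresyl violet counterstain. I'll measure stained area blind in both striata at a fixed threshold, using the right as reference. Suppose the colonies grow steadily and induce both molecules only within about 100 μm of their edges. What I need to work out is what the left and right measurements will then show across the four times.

Induction reaches only about 100 μm, so stained area will depend on how much colony edge each section contains. As colonies enlarge, that border lengthens, although neighbouring halos will eventually merge. The right striatum is millimetres away, well out of range.

Only the left side is punctured, so could the wound account for its staining? A 75 μm tip and 0.5 μl leave a narrow track, whose inflammation peaks within the first week or so and then subsides. It may add a little at day 5, when colonies are smallest. To mimic the time course it would have to keep expanding for five weeks, and a healing track does the opposite.

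I therefore expect left-sided LFA-1 and ICAM-1 areas to be slightly above the right at day 5, then to rise through days 10 and 21 to their highest at day 35, concentrated around the colonies. The right should stay flat, with little LFA-1 and some constitutive vascular ICAM-1, so the left–right difference will widen as the tumours grow.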